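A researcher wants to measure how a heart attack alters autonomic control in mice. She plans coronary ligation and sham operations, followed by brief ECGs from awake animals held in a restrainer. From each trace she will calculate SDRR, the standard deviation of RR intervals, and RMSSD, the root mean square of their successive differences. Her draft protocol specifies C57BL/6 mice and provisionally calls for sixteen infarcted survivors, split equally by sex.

**Question 1. Which choice most affects her chance of seeing a decline, and why?**

The strain matters most. Restrained C57BL/6 mice already have a rapid, nearly uniform heartbeat, so even extensive infarction may leave both measures unchanged. C57BL/6 × 129 F1 hybrids have around three to four times the starting variability and can lose roughly 60–80% of it. Since both backgrounds finish at similar values, the starting point sets the detectable effect. She should plan on hybrids such as B6129SF1/J, using both sexes at three to six months. Pure 129 mice are also highly variable, but their infarcted ventricles tend to rupture.

**Question 2. What must she establish before any surgery?**

She must show that the advantage exists in her hands, because the evidence is limited and laboratories disagree. After her intended acclimatisation, she should record ten minutes from hybrids and a few C57BL/6 mice, looking for a severalfold difference. She should then record before and ten minutes after intraperitoneal atropine (0.5 mg/kg) and propranolol (1 mg/kg). If the extra variability is autonomic, the strains will converge. Merely seeing RMSSD drop is uninformative, since it falls by about half in both. The pilot's spread should set her final group size, assuming a decline smaller than 60–80%.

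**Question 3. If sixteen survivors are enough, how should she order and follow the animals?**

She should expect to lose about half of those infarcted. At 2.5 males or two females per survivor, she needs 8 × 2.5 = 20 males and 8 × 2 = 16 females, plus shams, adjusted for local mortality. She should compare groups on days 3, 7, 14 and 28, avoiding the effects of surgery and buprenorphine on day 1. An unchanged heart rate would not exclude autonomic change, because the chronically infarcted heart beats more slowly by itself, which may cancel sympathetic acceleration.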